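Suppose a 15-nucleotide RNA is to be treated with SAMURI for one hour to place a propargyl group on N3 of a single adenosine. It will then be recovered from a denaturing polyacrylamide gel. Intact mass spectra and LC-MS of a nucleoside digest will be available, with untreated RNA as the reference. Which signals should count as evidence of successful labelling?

Begin with the transfer. A propargyl group replaces a hydrogen, adding 38 Da. Crude product measured directly after the hour, beside untreated RNA, shows exactly that, so take this spectrum first.

A spectrum, however, reports the molecule as it is when measured. After gel purification, the product reads +28 Da. The likely route, inferred from masses and reactivity, is ring opening by water followed by formyl loss:

38 + 18 = 56 Da, then 56 − 28 = 28 Da.

Take a second spectrum after the gel and compare the two. Judging this one against +38 Da would make successful labelling look like failure.

Mass alone cannot show that an alkyne remains, but the lighter product does still click. Test yours at 10 μM with 500 μM CuBr, 1 mM TBTA and 1 mM biotin azide in water/DMSO/tert-butanol (5:3:1), at 37 °C for 1 hour. Modification already alters mobility, so the gel reference must be unclicked product.

The digest inherits the same difference. The intact nucleoside would give m/z 306.12, and subtracting 9.99 gives 296.13, the ion to extract. The 260 nm trace will not reveal it, as it co-elutes with guanosine and probably absorbs weakly.

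Both handling and time separate the two spectra, and which matters is unsettled. Search stored, long-incubated or gel-free samples for +38, +28 and possibly +56 Da. If you need intact adduct, gel-purify half of a fresh sample while holding half in pH 7.5 buffer at the elution temperature, then measure both. Much greater conversion in the purified half suggests trying gel-free purification and remeasuring. Similar conversion calls for fresh material, and none means +38 Da still applies. This comparison does not establish a structure.

For labelling, accept the 15-mer when it reads +28 Da after purification and clicks.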